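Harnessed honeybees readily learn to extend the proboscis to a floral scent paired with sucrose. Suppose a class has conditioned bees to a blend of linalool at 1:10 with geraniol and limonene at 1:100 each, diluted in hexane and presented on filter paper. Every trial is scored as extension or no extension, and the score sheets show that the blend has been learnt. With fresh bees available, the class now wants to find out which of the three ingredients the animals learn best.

The decisive test is to present every ingredient at a common dilution about tenfold below the weakest training concentration, here 1:1000. At training strength, even a weakly learnt odorant can trigger extension, so all three may look as effective as the blend. Testing them all at 1:100 can leave this apparent ceiling in place.

1. Prepare each odorant at 1:1000, 1:100 and 1:10.
2. Confirm in separate bees that each can be learnt and discriminated at 1:1000. Otherwise, failure to smell it could pass for failure to learn it.
3. Pilot the series on your own apparatus, since solvent and delivery affect release. Dilute further if every ingredient matches the blend, and try an intermediate level if all responses collapse.
4. Train at least 30 bees per blend, giving three rewarded trials ten minutes apart and another the next morning.
5. Present the ingredients without reward, from weakest to strongest, randomising odorant order within each dilution. Between tests, limit extinction with a rewarded blend trial, feeding for just 0.5–1 second to avoid satiation. Analyse bees that keep responding to the blend, and report exclusions.
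6. Train further groups with geraniol dominant, with limonene dominant and with equal ratios. If concentration drives learning, the advantage should move with the dominant ingredient.
7. Apply Cochran's Q, then compare each ingredient at each dilution with the blend by McNemar tests. Nine comparisons give a threshold of 0.05/9, or 0.0056. Report proportions too, because nonsignificance does not establish equal learning.

Expect any separation at 1:1000, where a well-learnt ingredient should still rival the blend while the others fall away.

Support for this procedure comes from a narrow range of odorants, so the pilot matters. Ascending tests also confound concentration with extra training, which separate groups for each dilution will avoid. The final ranking applies only to this blend and cannot safely be predicted from how well each odorant is learnt alone.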